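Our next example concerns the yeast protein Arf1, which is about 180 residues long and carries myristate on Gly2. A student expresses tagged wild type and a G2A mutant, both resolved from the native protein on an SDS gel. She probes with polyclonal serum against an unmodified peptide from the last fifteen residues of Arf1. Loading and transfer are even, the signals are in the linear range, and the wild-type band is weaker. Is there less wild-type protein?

You would hesitate if the serum had been raised against an unmodified peptide near the N-terminus. Such a serum can almost miss myristoylated protein, even after denaturation and even if the peptide excludes Gly2. Her peptide, however, comes from the opposite end of the chain, where myristate should not affect binding on a blot.

So read the bands normally. Subtract background, divide by total protein in each lane, and compare independent cultures. If the difference repeats, her extracts contain less wild-type protein.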